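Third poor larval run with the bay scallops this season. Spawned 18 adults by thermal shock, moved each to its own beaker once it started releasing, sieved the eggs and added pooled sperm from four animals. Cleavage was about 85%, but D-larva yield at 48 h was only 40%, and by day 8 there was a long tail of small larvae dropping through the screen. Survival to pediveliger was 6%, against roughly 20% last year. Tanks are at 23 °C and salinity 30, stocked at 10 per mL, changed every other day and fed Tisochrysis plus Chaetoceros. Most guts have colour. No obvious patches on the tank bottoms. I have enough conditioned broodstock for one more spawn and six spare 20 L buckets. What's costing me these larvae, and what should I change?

My best bet is self-fertilisation. Bay scallops are hermaphrodites and can switch gametes mid-spawn, so eggs may be fertilised before you sieve them. Selfed larvae often cleave well, then grow and survive poorly.

Next time, rinse each spawner, move it to fresh water every few minutes and sieve eggs immediately. Hold back an aliquot without added sperm, and reject lots showing over about 5% cleavage at two hours. Fertilise the rest promptly, using only other animals' sperm.

If those aliquots don't cleave, consider these:

- Polyspermy gives uneven cleavage and poor D yield. Aim for a few sperm per egg and rinse after 15 minutes.
- Poor eggs show up as failure in particular mothers. Keep only round, evenly dense lots.
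- Crowding or bacteria can stunt larvae without leaving patches. Thin to 2 to 5 per mL, and plate on TCBS if you see velar damage.

Use the buckets for three mothers, each split into deliberately selfed and outcrossed halves at 5 per mL, and stock the tanks with clean outcrosses at the same density. Compare D yield and day 8 shell length before screening. If only selfed larvae lag, selfing is your likely culprit. If outcrossed buckets beat the tanks, clean the tanks and lines. If everything struggles, try another water source, fresh algal cultures and outside broodstock.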